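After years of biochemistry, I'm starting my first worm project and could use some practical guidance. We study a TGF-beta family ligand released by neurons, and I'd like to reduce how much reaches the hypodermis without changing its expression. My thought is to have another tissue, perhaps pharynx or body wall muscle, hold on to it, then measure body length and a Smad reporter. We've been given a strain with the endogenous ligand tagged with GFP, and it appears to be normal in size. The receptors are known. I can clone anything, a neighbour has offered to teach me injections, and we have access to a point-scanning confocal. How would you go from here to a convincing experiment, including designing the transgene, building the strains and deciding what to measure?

I'd start with a morphotrap, a membrane-anchored GFP nanobody. Assuming this is DBL-1, first confirm that GFP stays on the mature ligand after cleavage.

1. Clone a worm signal peptide, codon-optimised vhhGFP4, linker, CD8 transmembrane domain and cytoplasmic mScarlet, with the unc-54 3'UTR.
2. Try both myo-3 (muscle) and myo-2 (pharynx) promoters. Muscle is better placed but might present ligand to adjacent hypodermis.
3. Inject the tagged strain at about 20 or 2 ng/µl respectively, with carrier to 100. Avoid Roller markers, keep three lines, and integrate later.
4. Confirm GFP accumulates on trapping cells, since morphotraps miss some ligands despite compatible tags. If it doesn't, try expressing the ligand-binding receptor there instead. That works for the FGF EGL-17, but check capture and unwanted signalling for yours.
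5. Cross in RAD-SMAD, keeping the tagged ligand homozygous.
6. Measure length and hypodermal nuclear fluorescence blind in about 30 stage-matched animals, against array-negative siblings and dbl-1 nulls.

Expect shorter worms and reduced signalling, though depletion may be partial. Control with a nonbinding nanobody, the trap with untagged ligand, and ligand qPCR.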